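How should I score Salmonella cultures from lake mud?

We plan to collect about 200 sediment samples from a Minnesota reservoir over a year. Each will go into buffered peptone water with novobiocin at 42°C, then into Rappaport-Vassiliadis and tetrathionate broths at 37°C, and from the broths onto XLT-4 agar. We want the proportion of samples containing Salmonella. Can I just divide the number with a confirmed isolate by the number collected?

A negative in this workflow arises either because the sample held no Salmonella or because the cells never made it through culture. In southeastern US creek swabs run at your temperatures with novobiocin, both broths miss some Salmonella that grows when the pre-enrichment is streaked directly onto XLT-4, which can cost a fifth of the positives or more. That loss isn't established for sediment, but if it carries over, your proportion will be too low. Check before you divide, working at biosafety level 2.

1. Keep the peptone water cultures after inoculating the broths. The best way to hold them is unsettled, so try refrigeration first.
2. Choose about 30–60 whose broths were both negative, including some from months with poor recovery. Plate them as they come up.
3. Include a blank and a Salmonella-spiked pre-enrichment, stored just like the samples.
4. Streak each directly onto XLT-4 and incubate at 37°C for 24–48 hours.
5. Purify suspect colonies and confirm them by agglutination with Salmonella antiserum. Resolve doubtful ones by PCR or mass spectrometry.
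6. Repeat the check if the blank yields Salmonella or the spiked control does not.

If none of n samples confirms, the share of negatives that direct plating would rescue is probably below about 3/n, which is 10% for 30 samples and 5% for 60. When positives are rare, even that share could shift your estimate considerably, so test more. Otherwise, keep your planned workflow and calculation, and recheck if recovery drops.

If any sample confirms, count it as positive and record the route that found it. Then verify your broth temperatures and media lots, and keep the direct plate for every sample with two negative broths.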